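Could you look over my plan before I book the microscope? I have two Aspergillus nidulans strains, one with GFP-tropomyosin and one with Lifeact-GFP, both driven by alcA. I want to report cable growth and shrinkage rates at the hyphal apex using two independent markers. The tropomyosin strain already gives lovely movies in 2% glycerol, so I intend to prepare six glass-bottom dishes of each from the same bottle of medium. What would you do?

Give each marker its own medium. Glycerol puts alcA-driven tropomyosin near its native level, but supplies enough Lifeact to stabilize actin. With a shared bottle, your Lifeact cables would elongate around six times too slowly.

1. Grow the Lifeact strain in minimal medium with **2% threonine plus 0.01% glucose**. Pairing the inducer with a little repressor lowers expression below that on glycerol while leaving cables visible.
2. Keep the tropomyosin strain in 2% glycerol, because it shows no clear cables in the mixture.
3. Incubate both overnight at 28°C, with consistent inoculum, volume and timing, since glucose consumption may shift expression.
4. Without changing media, film at 100–200 ms intervals for 30–60 s. Calculate length change over time for cables in focus, keeping growth and shrinkage apart.
5. Look for rates around 0.4–0.6 µm/s in both strains. If Lifeact is far slower, add slightly more glucose next time.

Evidence for the mixture is slim and some slowing may remain, so your reference is valuable. Keep the markers in separate strains, as in one cell both would label the same stabilized cables.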